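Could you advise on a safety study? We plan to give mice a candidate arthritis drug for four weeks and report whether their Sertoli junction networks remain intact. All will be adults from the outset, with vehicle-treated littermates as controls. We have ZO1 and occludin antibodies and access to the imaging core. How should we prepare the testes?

People often worry about immature junctions, but using adults settles that. Think instead about what will count as "intact". A damaged system can keep its simpler signs of health, so an undemanding test gives false reassurance. Thawed stem cells can pass a next-day viability stain and then stop growing, probably from cooling injury that the stain misses.

Your undemanding test would be finding both proteins at the tubule base, and it could clear a harmful drug. They can still colocalize there in cross-sections when the network is fragmented, because you see only its cut edge.

Prepare whole-mount tubules from one fresh testis per mouse. Use 1 mg/ml collagenase for five minutes, then fix for five hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂. Stain for ZO1 and judge continuity face-on in confocal projections, leaving out the far wall. If both groups show connected borders across several regions, report that you found no gross fragmentation.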